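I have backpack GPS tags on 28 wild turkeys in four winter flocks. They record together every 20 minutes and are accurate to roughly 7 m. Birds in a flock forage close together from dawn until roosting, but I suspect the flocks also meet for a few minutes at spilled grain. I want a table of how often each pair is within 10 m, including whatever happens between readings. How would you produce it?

Make two tables, one from the fixes and one from predicted tracks, and compare them pair by pair.

Fit a continuous-time movement model for each turkey and predict all birds at the same minutes. Score a 20-minute window once if any minute puts the pair within 10 m. Convert these scores and the raw contacts to daily rates.

Expect new links between flocks, but be prepared for flock-mates' rates to drop. Each bird is smoothed without reference to its neighbours, so two recorded 7 m apart might be placed 13 m apart. Consecutive predictions are so alike that they can stay apart for the entire window. For constant companions, such losses can exceed everything gained.

List the pairs that appear, vanish, rise and fall, separately within and between flocks. Look up the predicted distance at each observed contact. Use the predictions for meetings at the grain, and publish both rates where flock-mates lose contacts.

Accuracy for cohesive flocks is unestablished, so try 5 and 15 m too, and test on thinned simulations of birds walking together.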